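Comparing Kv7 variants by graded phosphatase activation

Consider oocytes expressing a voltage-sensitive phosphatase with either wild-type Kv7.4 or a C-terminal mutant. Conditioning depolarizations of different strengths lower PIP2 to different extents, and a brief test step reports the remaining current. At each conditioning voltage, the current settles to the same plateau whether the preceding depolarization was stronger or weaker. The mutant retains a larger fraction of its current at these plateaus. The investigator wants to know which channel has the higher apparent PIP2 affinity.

Resistance to depletion can mislead when current is measured before channels have caught up with the lipid. A slowly responding mutant may then look resistant even though it needs more PIP2, and basal current density with PIP5K rescue is required to establish the direction. In this experiment, however, each plateau is the same from above and below. A lagging channel would read high on the way down and low on the way up. These are therefore steady-state measurements, and the conventional analysis applies.

1. Use oocytes with comparable phosphatase expression, so that a given conditioning voltage produces a comparable PIP2 level for both channels. Interleave the constructs within each batch.

2. Subtract leak and measure every plateau at the same test voltage, keeping the test step identical throughout.

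3. Divide each plateau current by the fully voltage-activated current at that test voltage before depletion. Exclude recordings that fail to return to baseline after rest, because rundown would resemble depletion.

4. Plot the remaining fraction against conditioning voltage for each oocyte. Interpolate the voltage at which half the current remains. If a curve never falls that far, compare fractions at a shared voltage instead.

5. Estimate the difference between constructs and its confidence interval, treating each oocyte as one observation. Leave the channels tied if the difference is unresolved.

6. Assign the higher apparent affinity to the channel that needs stronger phosphatase activation to lose the same fraction of current. Here that is the mutant, provided its advantage exceeds the uncertainty.

No kinase rescue is needed to interpret this comparison. The result is a relative ranking, because conditioning voltage is not a calibrated lipid concentration. It is also an apparent affinity, since either tighter binding or more effective opening of lipid-bound channels can sustain current at low PIP2.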